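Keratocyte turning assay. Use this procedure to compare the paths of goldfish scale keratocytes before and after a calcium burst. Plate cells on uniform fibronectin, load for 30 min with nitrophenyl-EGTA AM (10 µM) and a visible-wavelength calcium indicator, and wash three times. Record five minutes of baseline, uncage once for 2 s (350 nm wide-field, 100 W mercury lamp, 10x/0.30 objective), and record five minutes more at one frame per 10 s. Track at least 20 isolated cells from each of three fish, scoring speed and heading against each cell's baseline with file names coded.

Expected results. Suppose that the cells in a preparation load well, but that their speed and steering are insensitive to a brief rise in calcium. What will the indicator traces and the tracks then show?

Using each cell as its own baseline cancels stable differences between cells, but the second recording also follows an ultraviolet exposure. If the light itself stopped or turned cells, that would not cancel. Roughly 3–10 mW spread over a 2 mm field gives 0.1–0.3 W/cm², or 0.2–0.6 J/cm² in two seconds. That should photolyse a useful fraction of the cage, whereas acute disruption of crawling at 350 nm would generally need several J/cm² or more. The illumination is also nearly uniform across each cell, so it offers no directional cue. A light-induced response is unlikely here.

Elapsed time is the other difference. Keratocytes naturally follow gentle arcs, so their headings will drift from the baseline direction even without a stimulus. To mimic a response, however, their speed or rate of turning would have to change systematically within ten minutes. Healthy, isolated cells on uniform fibronectin have little reason to do that, and both periods share the same loading and washes.

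You should therefore see the indicator signal rise promptly after the flash and decay towards baseline over seconds to tens of seconds, perhaps spanning only one or a few frames. The tracks should continue through the flash with about the same speed and curvature, showing ordinary wandering but no synchronised pause or turn.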